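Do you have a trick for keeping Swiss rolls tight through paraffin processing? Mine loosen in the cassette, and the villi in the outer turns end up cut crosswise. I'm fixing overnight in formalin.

Pin the roll before it goes into formalin, and keep it supported through processing. A fine insect pin or 27 to 30 gauge needle pushed across all the turns holds it while it firms up. Overnight fixation is fine.

- Open and rinse the gut, lay it mucosa up, and roll it around a toothpick with gentle, even tension, keeping the edges aligned. Slide it off and pin it.
- Lay it flat between biopsy sponges, just touching, in a cassette deep enough to avoid crushing it. Remove the pin at embedding.
- Roll shorter lengths, about 8 to 12 cm, because the outer turns of large rolls tend to slump.
- If it still opens, surround the fixed roll with 2% agar or HistoGel before processing.

Crosswise villi usually mean the loose turns have tilted. If the roll looks tight but you still see them, press it flat against the base of the mold with a tamper and trim to mid-depth, past the curled edges.

If the tissue curls while you roll, flush it first with 50% ethanol and 5% acetic acid, which stiffens it almost immediately. Just check your antibodies on one trial roll before switching.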